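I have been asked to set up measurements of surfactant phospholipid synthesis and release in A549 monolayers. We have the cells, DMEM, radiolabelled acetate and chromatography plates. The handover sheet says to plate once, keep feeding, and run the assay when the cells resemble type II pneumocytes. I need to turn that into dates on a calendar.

What would I be waiting to see? Presumably I would look for slower division, lipid inclusions and strong surfactant protein A. Unfortunately, an unsplit A549 culture can show all three while its respiration collapses and its cells die. After three weeks or so, it makes hardly any phosphatidylglycerol. Appearance would steer me to a poor harvest date, so I will count days from plating.

I will plate about 3,000 cells per square centimetre in low-glucose DMEM with 10% serum. On day 5, I will change to serum-free medium with 0.5 µCi/mL carbon-14 acetate, and on day 7 I will collect medium and cells. That should catch secretion near its maximum, expressed as total lipid counts in the medium divided by cell protein. If phosphatidylglycerol synthesis turns out to be the priority, I will label from day 2 to day 4.

An unlabelled well will get annexin V and propidium iodide, since lipid from dying cells could pass for secretion. The best day is only loosely established, so my first run will compare days 4, 7 and 10.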